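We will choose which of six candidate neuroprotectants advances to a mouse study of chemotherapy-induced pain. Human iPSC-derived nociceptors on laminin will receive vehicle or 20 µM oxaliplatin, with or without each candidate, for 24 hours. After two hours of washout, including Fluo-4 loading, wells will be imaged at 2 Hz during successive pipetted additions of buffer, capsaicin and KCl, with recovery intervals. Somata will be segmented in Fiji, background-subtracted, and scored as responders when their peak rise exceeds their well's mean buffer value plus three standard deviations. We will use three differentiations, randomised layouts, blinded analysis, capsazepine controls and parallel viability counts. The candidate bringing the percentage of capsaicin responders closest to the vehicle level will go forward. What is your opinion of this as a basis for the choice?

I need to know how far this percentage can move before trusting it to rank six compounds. It depends on the cutoff as well as the cells, so could treatment move the cutoff? Each well sets its own from a buffer addition, and pipetting is a mechanical stimulus. Oxaliplatin causes lasting mechanical hypersensitivity, so nociceptors given 20 µM for a day may well respond to buffer despite the washout.

Where buffer evokes only noise, as is likely in vehicle wells, your rule works. It fails once even a minority of cells really respond. If 10% respond with amplitude A, the mean is 0.1A and the standard deviation 0.3A, putting the cutoff at A, a full-sized response. Unless capsaicin signals are far larger, the most sensitised wells then lose the most responders. Sensitisation could vanish or reverse, and a candidate that leaves neurons hyperexcitable could land closest to vehicle.

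I would make two changes before choosing. First, cap every well's cutoff at one fixed ceiling, set above the buffer noise in pooled vehicle wells and below clear capsaicin or KCl responses, with acquisition settings constant. Second, report the percentage of cells whose buffer response exceeds that ceiling, and require the winner to bring this towards vehicle too.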